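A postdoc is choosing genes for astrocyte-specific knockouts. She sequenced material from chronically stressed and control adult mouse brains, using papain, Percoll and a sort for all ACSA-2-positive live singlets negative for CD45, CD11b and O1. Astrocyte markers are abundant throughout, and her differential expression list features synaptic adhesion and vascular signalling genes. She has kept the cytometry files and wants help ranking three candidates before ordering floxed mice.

The ranking should wait until she knows that astrocytes express these candidates. Her sort included ACSA-2-intermediate events, which add neuronal and endothelial RNA even after those exclusions. Neither abundant astrocyte markers nor the fragility of adult neurons rules this out. If stress changed the share of intermediate events, synaptic and vascular genes could appear regulated without changing in astrocytes.

She should reopen the cytometry files and separate high from intermediate events, using their contrasting forward and side scatter as a guide. For each mouse, she should calculate:

Intermediate fraction = intermediate events / all collected events.

Next, she should plot this fraction against treatment group and against log2 transcripts per million for Snap25, Tubb3, Pecam1, Tie1 and each candidate. A candidate that follows the fraction or those markers is suspect, although correlation cannot prove its origin.

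The most useful step is a fresh sort of ACSA-2-high cells alone, which should leave both contaminating signals very low. She should prioritise genes whose stress response persists there. Because strict gating may miss dim astrocytes, in situ hybridisation can help resolve candidates that disappear.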